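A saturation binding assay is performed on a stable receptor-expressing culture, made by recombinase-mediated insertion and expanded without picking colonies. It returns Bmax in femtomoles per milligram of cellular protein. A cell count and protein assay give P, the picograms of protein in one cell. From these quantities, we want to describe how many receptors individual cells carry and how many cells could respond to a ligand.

Binding adds up receptors over all cells. Since a femtomole contains 6.02 × 10⁸ molecules and a milligram contains 10⁹ picograms, the mean is M = 0.602 × Bmax × P.

Any distribution with this mean gives the same signal. Nor does the culture's history fix the shape: selection demands only resistance, and some receptors vary from undetectable to very high despite a common insertion site.

Therefore, let a fraction f carry nothing, while the others have mean m and coefficient of variation c. Averaging gives M = (1 − f)m, so m = M/(1 − f). The mean square is (1 − f)m²(1 + c²). Subtracting M², taking the square root and dividing by M gives an overall coefficient of variation of √[(c² + f)/(1 − f)].

Thus, if f is 0.5, a uniform model doubles the number of expressers and halves their receptor load.

Only single-cell measurements determine f and c. Stain the compartment the radioligand reaches, define negatives using parental cells, and resample background-corrected intensities scaled to average M. Until then, keep M constant and compare f = 0, 0.25 and 0.5 across c = 0.35–1.5. These values merely probe sensitivity, as the usual spread is unknown. Diverging conclusions make measurement necessary.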